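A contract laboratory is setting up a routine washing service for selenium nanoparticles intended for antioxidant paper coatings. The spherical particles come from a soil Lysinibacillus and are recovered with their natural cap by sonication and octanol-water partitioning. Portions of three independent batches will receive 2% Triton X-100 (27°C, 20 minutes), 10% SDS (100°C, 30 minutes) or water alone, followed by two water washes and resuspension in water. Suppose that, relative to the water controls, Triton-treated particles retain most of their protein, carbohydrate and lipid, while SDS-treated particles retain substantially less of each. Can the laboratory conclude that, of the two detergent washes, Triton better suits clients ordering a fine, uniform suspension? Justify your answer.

The measurements tell me how much organic material stays with the particles, whereas these clients want small particles with a narrow size distribution. There is a reasonable link, since the natural cap provides steric and electrostatic repulsion and stripping it can cause aggregation. Heating to 100°C can also crystallise and coarsen amorphous selenium. Both points make Triton look the safer choice.

But could I ship the well-capped Triton preparation and find that it was the clumpier one? Bulk protein, carbohydrate and lipid assays don't distinguish a protective layer around each sphere from shared material holding several spheres together. Particles recovered from sonicated bacteria could well carry such material. A mild nonionic wash might leave those clusters intact, or remove a small but important stabilising fraction, and still give exactly the stated result.

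Hot SDS, meanwhile, could dissolve that material and release individual particles. Any dodecyl sulfate remaining adsorbed would add negative charge and help keep them apart. Two water washes will remove much of the free detergent, but I can't assume they remove everything bound to the surface or to residual protein. Substantially less cap therefore need not mean too little repulsion, although reported results with SDS are mixed, from no significant size change to growth as the cap is lost. Whether these effects outweigh heat damage and cap loss isn't something I can settle from composition.

Do the controls close the gap? The water wash and three independent batches can establish that the compositional difference is reproducible, but neither says how well any portion is dispersed. Nor does the spherical starting shape, since spheres aggregate too. The different temperatures prevent attributing effects to detergent alone, though that doesn't matter when choosing between two complete procedures.

So no, the laboratory can conclude only that the Triton wash preserves more cap material, and it runs a real risk of recommending the wrong wash on that basis. I would choose after comparing size distributions and polydispersity by dynamic light scattering in the final aqueous suspensions from all three batches.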